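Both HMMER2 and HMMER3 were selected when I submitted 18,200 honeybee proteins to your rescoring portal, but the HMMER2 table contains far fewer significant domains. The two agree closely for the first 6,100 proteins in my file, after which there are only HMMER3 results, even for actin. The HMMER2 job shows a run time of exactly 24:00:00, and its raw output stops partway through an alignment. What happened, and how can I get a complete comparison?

The HMMER2 job almost certainly hit a 24-hour time limit and was killed about a third of the way through your file. The remaining 12,100 or so proteins were never searched, which explains the missing actin. HMMER2 is much slower than HMMER3, and at that rate the full set needs about 72 hours.

You can keep the HMMER3 results and finish the HMMER2 search in pieces:

- Find the last complete protein record in the raw output, discard the partial one after it, and restart from that interrupted protein.

- Split the remainder into four batches of about 3,000, which should take roughly 12 hours each. Balance them by total residues, since long proteins take longer.

- Submit them with only HMMER2 selected, keeping the library, thresholds and database size setting unchanged. Splitting doesn't affect E-values when each protein is searched against the same model library, and including a few finished proteins will confirm that.

- Merge the results and check that all 18,200 identifiers have a complete raw record, removing duplicates. The hit table alone can't distinguish proteins without hits from those never searched.

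If a batch times out, halve it, or ask portal support whether a longer run is possible. Until the rest finish, restrict any comparison to the proteins that both programs completed.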